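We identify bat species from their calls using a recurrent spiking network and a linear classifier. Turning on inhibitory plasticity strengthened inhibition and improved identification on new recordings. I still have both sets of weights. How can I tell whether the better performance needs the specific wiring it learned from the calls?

See whether an untrained network does equally well at the same balance. Compute mean inhibitory charge per spike divided by excitatory charge for both weight sets. Reinitialize from your original distribution, then multiply inhibition by the final ratio over the original ratio. Keep plasticity off, replay the calls, check for similar firing statistics, and retrain the classifier.

If held-out accuracy matches across seeds, learned wiring was unnecessary here, though harder call sequences need retesting. Avoid relying on shuffled weights, which can strip inhibition from heavily driven neurons and cause a collapse either way.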